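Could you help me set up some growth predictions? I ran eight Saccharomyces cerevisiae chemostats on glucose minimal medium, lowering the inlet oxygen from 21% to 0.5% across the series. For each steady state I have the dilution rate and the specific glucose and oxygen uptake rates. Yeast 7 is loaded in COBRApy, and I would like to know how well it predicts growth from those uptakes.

Use both uptakes, and also block r_1117. This mitochondrial aspartate transport reaction has no known literature support, and it permits a loop that inflates growth at high glucose-to-oxygen ratios. With uptake constraints alone, your air-fed cultures could fit well while the oxygen-poor ones are overpredicted.

1. For each chemostat, fix r_1714 (glucose) and r_1992 (oxygen) at the measured rates, entered as negative numbers in mmol per gram dry weight per hour.
2. Maximize growth and save this baseline.
3. Set `model.reactions.get_by_id("r_1117").bounds = (0, 0)` and solve all eight again.
4. Plot predicted growth minus dilution rate against the glucose-to-oxygen uptake ratio for both runs. The excess at high ratios should shrink, while sound predictions should barely move.

If an excess survives, hold growth at its optimum in the worst condition and minimize the sum of absolute fluxes. Trace internal fluxes far above glucose uptake, check those reactions against their proteins' documented functions, and block unsupported ones individually, rerunning every chemostat each time. Leave ATP maintenance until last, because it cannot repair a network error.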